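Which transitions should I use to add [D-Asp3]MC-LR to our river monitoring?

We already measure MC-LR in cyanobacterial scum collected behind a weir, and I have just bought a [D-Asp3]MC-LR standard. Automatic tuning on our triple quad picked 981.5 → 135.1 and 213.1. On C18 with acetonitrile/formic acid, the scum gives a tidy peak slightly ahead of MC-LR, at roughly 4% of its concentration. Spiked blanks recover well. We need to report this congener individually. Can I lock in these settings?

Change your quantifier to 981.5 → 539.3 and your qualifier to 981.5 → 375.2. They are less intense, but they tell you which part of the molecule is short of a methyl.

Automatic tuning chose ions that your analyte shares with dmAdda variants. These isomers lack an Adda backbone methyl, can travel with abundant MC-LR, and can sit directly under your peak. You could get a tidy shape, the right retention time and a passing ratio while measuring a mixture. With equal response, the fractional error is interferent divided by analyte. If yours were truly 4% of MC-LR, a hypothetical 1% of coeluting variants would put you a quarter too high.

After switching, work through the following steps.

1. Add 599.4 as a further confirming product.
2. Add 981.5 → 553.3, 361.2 and 585.3. The variants give these ions, 14 Da away from yours, so three aligned peaks at your retention time are their signature.
3. Show that [Dha7]MC-LR is chromatographically separate, because it shares 539.3. It gives 361.2 instead of 375.2. Lacking a standard, you can expect it at about the position of MC-LR.
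4. Work out quantitation limits for the new ions. If sensitivity falls short, use longer dwells or a more concentrated extract.
5. Keep 135.1 and calibrate it, 539.3 and 375.2 independently with your standard. In the scum, 539.3 and 375.2 should yield matching concentrations. Anything extra on 135.1 suggests other isomers. Your spiked blanks cannot test this, since they contain none.
6. Report from 539.3, and describe any value resting solely on 135.1 as summed isomers.

It isn't well established how abundant these variants usually are, and they were assigned from high-resolution fragments without authentic standards. Check the transitions and elution order on your equipment, and let step 5 show how much your river is affected.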